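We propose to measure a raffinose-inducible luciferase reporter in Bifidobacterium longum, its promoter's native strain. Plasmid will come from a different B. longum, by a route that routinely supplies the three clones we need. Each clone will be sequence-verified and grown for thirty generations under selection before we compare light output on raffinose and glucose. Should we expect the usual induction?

Review. I paused at the transfer between strains. A donor's methylation need not fit the recipient's restriction enzymes, and can make entry less successful than with unmethylated DNA, probably by creating additional cutting targets. That may well be costing you colonies.

To mislead you, however, it would have to affect either your supply of clones or the quantity measured. You get enough clones, and you measure expression long after entry. Thirty generations of replication will have replaced the donor's pattern with the resident one, whatever the plasmid's origin.

Expect more light on raffinose, as usual for this promoter. Although dam⁻ dcm⁻ E. coli is the default over an unverified donor when yield matters, switching would not change this answer. Use your existing preparation, and compare luminescence per unit of cell density in the three clones as proposed.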